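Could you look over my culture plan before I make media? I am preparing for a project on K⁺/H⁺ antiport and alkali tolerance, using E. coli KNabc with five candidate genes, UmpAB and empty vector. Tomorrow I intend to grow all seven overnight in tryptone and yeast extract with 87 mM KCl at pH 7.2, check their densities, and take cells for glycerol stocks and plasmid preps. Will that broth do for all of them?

Yes, it will. Added KCl becomes a nuisance when you want growth at pH 8.0 to give a yes/no verdict on antiport, because it lets the negative controls grow as well. Tomorrow's cultures are at pH 7.2, and you want cells from every one of them, including the empty vector. Broth with 87 mM KCl is fine for routine growth from pH 7.0 to 7.5.

Pick a single colony of each transformant into about 5 mL of your broth with the appropriate antibiotic. Shake overnight at 37 °C, with an uninoculated tube as a sterility check. In the morning, expect all seven cultures to be turbid, and record their densities.

Take the material for stocks first, while the cultures are freshly opened. Mix it with sterile glycerol to about 15% final concentration and freeze at −80 °C. Pellet the remainder for plasmid preps, and verify the inserts by digestion or sequencing.

Make the broth just as you described and use it for all seven.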